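Ancient dental plaque holds DNA from a little-known sister species of the gum bacterium *Tannerella forsythia*. It lacks certain virulence genes and is better represented in old samples. Mistake the two for one species, and those genes seem to be recent acquisitions.

On glass-fibre strips that separate blood, protein recovery is highest next to the red cells, for unknown reasons. The plasma zone looks even, but a piece cut near that edge gives an inflated value compared with one cut further along.

In both, a change in the part examined looks like a change in the whole.

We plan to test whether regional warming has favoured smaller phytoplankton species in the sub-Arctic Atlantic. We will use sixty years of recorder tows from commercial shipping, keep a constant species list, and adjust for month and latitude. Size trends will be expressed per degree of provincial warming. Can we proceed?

This plan also lets the examined portion vary, so differences within the whole can become a false history.

| Role | Plaque | Strip | Ocean |
|---|---|---|---|
| Assumed uniform | One species | Plasma zone | Province |
| Free to vary | Species mix | Cut position | Waters crossed |
| Misread as | Evolution | Concentration | Climate response |

Sub-Arctic recorder locations do not warm with their province, probably because routes change. Stable sizes could thus be misread as tolerance of warming.

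Before proceeding, check for a bias that can match the entire signal despite the planned adjustments:

- From one gridded product, take temperatures for sampled cells and months, weighted like the size data, and for the full region.
- Fit month, centred latitude and year to each, and compare slopes and intervals.
- If they disagree, drop the per-degree figure and report size trends for the sampled locations.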